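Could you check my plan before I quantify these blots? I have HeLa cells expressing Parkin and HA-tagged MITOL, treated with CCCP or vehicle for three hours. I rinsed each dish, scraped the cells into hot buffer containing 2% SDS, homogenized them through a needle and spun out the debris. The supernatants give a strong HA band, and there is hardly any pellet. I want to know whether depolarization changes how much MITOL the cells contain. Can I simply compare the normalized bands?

Your cells went straight into hot SDS, which dissolves membranes and denatures enzymes as the cells break. MITOL belongs in that supernatant, and an ordinary quantitative blot will answer your question.

Soluble MITOL needs more thought when cells are homogenized without detergent to separate their organelles. In those preparations, a substantial share of tagged MITOL can leave the mitochondria and appear cytosolic, possibly because the ATPase p97 keeps extracting it after lysis. Your lysate contains neither working p97 nor intact organelles, and you are not using the spin to assign a location. You therefore need no p97 inhibitor or extra spins.

Proceed in the usual way.

1. Measure the protein concentration of each cleared lysate with an assay compatible with your buffer. BCA is suitable if you have not yet added reducing agent.
2. Run a dilution series of your strongest sample to find a load at which the HA signal is proportional to the amount applied.
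3. Load equal protein from treated and vehicle samples on the same gel. Include cells lacking the tagged construct so that you can recognize nonspecific bands.
4. After transfer, record a total protein stain, then probe for HA without saturating the detector. Avoid TOM20 as a loading control, because Parkin activation can cause its degradation.
5. Subtract local background and divide each HA signal by the total protein signal in its lane.
6. Divide the normalized CCCP value by its matched vehicle value. Repeat with independent cultures and report the ratios with their spread.

A ratio consistently below one means that treated cells contain less tagged MITOL at its usual size. Look for higher bands before calling that degradation, since ubiquitination can shift signal up the lane. Report the result as abundance in whole cells, which is what this preparation measures.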